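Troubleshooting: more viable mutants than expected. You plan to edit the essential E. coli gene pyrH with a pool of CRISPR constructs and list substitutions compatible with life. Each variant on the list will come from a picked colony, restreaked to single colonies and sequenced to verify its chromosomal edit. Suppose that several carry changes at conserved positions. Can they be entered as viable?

Yes, they can. Unexpected survivors are a concern when the evidence is just reads from a freshly recovered pool, since some of those edits disappear as growth continues. Such pools are normally best passaged for about 15 further generations before tolerance is scored.

Your variants have each formed a colony, grown again on restreaking, and had their edit verified. They have therefore already shown sustained growth, and competition in a pool might only remove slow growers that are alive. Enter them as viable without additional passaging.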